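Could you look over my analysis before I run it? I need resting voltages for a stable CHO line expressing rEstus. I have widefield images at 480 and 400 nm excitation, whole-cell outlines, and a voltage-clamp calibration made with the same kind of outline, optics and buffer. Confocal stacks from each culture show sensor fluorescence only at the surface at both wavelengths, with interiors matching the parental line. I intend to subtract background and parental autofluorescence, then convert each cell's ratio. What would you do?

I would go ahead with your outlines. Whole-cell ratios read too depolarized when sensor inside the cell adds voltage-insensitive light at 400 nm, which can happen even if the center looks empty at 480 nm. Your interiors match the parental cells at both wavelengths, so the sensor you are averaging is in the plasma membrane.

1. Leave out roughly the first second of light exposure, while photoswitching settles.
2. Subtract background and parental autofluorescence in each channel, without counting the background twice. Spend most of your effort here, because the 400 nm signal is faint.
3. Divide corrected F480 by corrected F400 within each outline to obtain R, excluding membrane from adjacent cells.
4. Fit your clamp data with R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. The curves from separate cells should almost overlap.
5. Calculate V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], and flag ratios close to either end of the curve.

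For a routine test of the calibration, add 1 µM gramicidin to a spare dish and look for readings around 0 mV.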